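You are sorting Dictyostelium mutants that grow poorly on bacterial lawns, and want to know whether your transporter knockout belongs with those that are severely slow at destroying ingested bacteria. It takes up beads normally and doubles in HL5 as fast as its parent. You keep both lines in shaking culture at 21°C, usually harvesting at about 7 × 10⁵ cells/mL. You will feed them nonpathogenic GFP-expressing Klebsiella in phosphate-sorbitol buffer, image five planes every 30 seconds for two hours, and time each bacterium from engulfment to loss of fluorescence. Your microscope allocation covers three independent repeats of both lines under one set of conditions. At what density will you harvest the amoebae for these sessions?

The knockout grows poorly on bacteria but takes up beads normally and doubles normally in HL5. That makes a defect after ingestion plausible, and the question is whether it is severe. With only three paired repeats, I want a condition in which the parent destroys bacteria briskly and reproducibly.

The usual harvest density is meant to supply vegetative, exponentially growing amoebae. It assumes that both lines are in the same physiological state at the same count. That could fail for a slow-growing mutant, which would spend longer conditioning its medium, but these lines double at the same rate. At 7 × 10⁵ cells/mL in shaking culture, both should be well short of stationary phase.

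Secreted density signals do accumulate during growth, and they can change lysosomal enzymes and early developmental genes. Harvesting at several million per millilitre would add that influence, along with nutrient depletion, and might slow the parent or shift the mutant unpredictably. Going much thinner would reduce those signals, but nothing given suggests that this transporter is involved in sensing them. It would also move me away from the laboratory's familiar conditions and require larger volumes. A severe defect should not need a specially tuned density to appear.

Two hours in phosphate-sorbitol will begin to starve the cells, but the exposure is short, bacteria are present and both lines are treated alike. Timing from engulfment separates destruction from uptake. Thirty-second intervals are ample for detecting a severalfold delay, and five planes should limit false losses from bacteria leaving focus. Bleaching is shared between the lines. Bacteria still fluorescent when the movie ends are informative and belong in the survival curves as censored observations.

I will harvest both lines at the usual 7 × 10⁵ cells/mL for all three sessions. My one precaution is to keep them in exponential growth on the same dilution schedule for the preceding few days, so that neither is recovering from overgrowth. I am fairly confident that this will reveal a severe killing defect if there is one, while a normal result would leave subtler defects and other causes of poor lawn growth open.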